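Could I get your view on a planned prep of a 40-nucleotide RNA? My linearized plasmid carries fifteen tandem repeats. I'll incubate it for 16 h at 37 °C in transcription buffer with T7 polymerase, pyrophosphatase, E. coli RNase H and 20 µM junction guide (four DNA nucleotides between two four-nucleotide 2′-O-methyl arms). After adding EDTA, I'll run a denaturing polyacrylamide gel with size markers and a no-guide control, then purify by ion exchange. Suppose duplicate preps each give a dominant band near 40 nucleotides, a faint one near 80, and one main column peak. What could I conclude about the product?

Let's start with what we're measuring. The gel reports chain length, and the column responds mainly to charge, which also tracks length. If junction cleavage failed, we'd see long transcripts near 600 nucleotides or a ladder of multimers. The 12-nucleotide guide can't account for a band at 40, and abortive transcripts or random degradation wouldn't give a dominant 40 with a faint 80. The no-guide lane should confirm this by retaining long RNA.

Could sharing one pot hold the reaction back? RNase H needs magnesium and works well at the pH and temperature of transcription. Nucleotides bind some magnesium, but the buffer normally supplies enough for both enzymes, and the guide is reused after each cut. Interference large enough to matter would leave abundant multimers or little RNA. With the monomer dominant after 16 hours, we have no sign of that.

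Now let's draw the repeats and slide every cut along by one nucleotide. We still get 40-mers, because the spacing between cuts is unchanged. So neither readout proves the exact ends. The four-nucleotide DNA window and its 2′-O-methyl arms confine cleavage closely, which makes widely misplaced cuts unlikely, but an offset or minor variants of a nucleotide could escape us. That matters mainly if our application depends on the terminal bases.

We can conclude that transcription and guided cleavage worked reproducibly, giving predominantly unit-length RNA that is fairly homogeneous in size. The faint 80 is most likely a dimer with one uncut junction, and we should check the fractions by gel to exclude it from the pool. Internally released units should carry a 5′ phosphate and a 3′ hydroxyl. If we need exact termini, we can add intact mass analysis and end mapping, since a shifted repeat can have the same mass.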